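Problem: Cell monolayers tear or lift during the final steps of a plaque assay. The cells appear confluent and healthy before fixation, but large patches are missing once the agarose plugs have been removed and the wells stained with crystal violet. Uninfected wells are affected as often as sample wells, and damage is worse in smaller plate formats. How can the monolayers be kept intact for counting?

The likeliest cause is plug removal dragging on underfixed cells. In order of priority:

1. Fix through the overlay with 10% neutral buffered formalin, at least equal to the overlay volume, for 2 hours or overnight. Keep plugs about 3 mm deep, since small wells often get thicker ones that slow penetration.
2. Float the plugs out with water run gently down the wall, without prying. Rinse off the stain by dipping.
3. For weakly adherent cells, coat wells with poly-D-lysine and avoid overconfluence.

Compare current and overnight fixation on an uninfected plate, checking microscopically after each step to locate the loss. If tearing persists, switch to 1.2% Avicel or 1% methylcellulose, which wash off with no plug to remove. Keep those plates still during incubation to prevent comets.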